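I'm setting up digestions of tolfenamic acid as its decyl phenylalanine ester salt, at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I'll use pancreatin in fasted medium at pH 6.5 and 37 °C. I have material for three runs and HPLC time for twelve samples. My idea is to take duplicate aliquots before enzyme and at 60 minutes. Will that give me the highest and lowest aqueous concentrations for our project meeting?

Spend the twelve samples on four times per run: just before enzyme, then 5, 15 and 60 minutes. With this salt in this formulation, aqueous drug falls sharply within minutes as it enters dense oil and some precipitate. Most is aqueous again at an hour. Your duplicates could therefore give two precise, high values and miss the low one entirely.

Have lipase inhibitor ready so that each aliquot is stopped as you take it. Centrifuge all twelve at 9,800 g for 15 minutes at 37 °C. Draw off the aqueous phase carefully, avoiding the oil just above the pellet, and correct for dilution. If the 5- or 15-minute concentration is clearly lower than both ends across your runs, you have confirmed that the endpoint misses a trough.

Should you later need only one high and one low sample, try pre-enzyme and about 5 minutes first. That pair is not guaranteed to span the range, so adjust it against these profiles. For the meeting, show all four times and quote the lowest measured value with its sampling time.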